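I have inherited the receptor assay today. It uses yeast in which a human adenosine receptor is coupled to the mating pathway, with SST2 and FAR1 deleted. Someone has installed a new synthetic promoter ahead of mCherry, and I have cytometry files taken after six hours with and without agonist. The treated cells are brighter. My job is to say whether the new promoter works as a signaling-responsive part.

This agonist activates the pheromone pathway, so I should expect even an unresponsive promoter to look brighter. Sensitized yeast can gain three- to fourfold in reporter generally, despite lacking FAR1, and dose or Ste12 dependence would settle nothing. I need to measure that gain for this receptor.

I will treat matched PGK1 and TDH3 promoter controls alongside, subtract treatment-matched autofluorescence, and divide linear fluorescence by side scatter before taking agonist-to-vehicle ratios. If the controls settle near one and our promoter stays clearly higher, I will confirm induction by mRNA.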